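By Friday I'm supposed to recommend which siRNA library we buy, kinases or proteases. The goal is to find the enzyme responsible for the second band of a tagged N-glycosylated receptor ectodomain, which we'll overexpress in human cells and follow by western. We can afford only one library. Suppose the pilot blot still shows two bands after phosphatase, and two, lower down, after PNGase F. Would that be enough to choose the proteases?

It wouldn't. The whole purchase rests on the band assignment, and that pilot leaves it open. An N-glycoprotein overexpressed in human cells can hold its doublet against either enzyme and then run as one band after both. I don't know that our ectodomain does so, but one more lane is cheap beside a screen of the wrong enzyme family. A phosphatase control substrate wouldn't reassure me, because I need activity on our protein.

So I'll split the cleared medium into untreated, phosphatase-only, PNGase F-only and two-enzyme tubes. I'll use protease inhibitors, keep denaturation and buffers identical, and deglycosylate before dephosphorylating. The gel has to resolve the lower pair, since what matters is whether adding phosphatase closes that gap.

A pair that survives everything would send me to examine cleavage and O-glycans before spending anything. If it closes only with both enzymes, I'll repeat that digest with orthovanadate, expecting the pair to persist. With that result, phosphorylation is our best lead and I'll recommend the kinase library.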